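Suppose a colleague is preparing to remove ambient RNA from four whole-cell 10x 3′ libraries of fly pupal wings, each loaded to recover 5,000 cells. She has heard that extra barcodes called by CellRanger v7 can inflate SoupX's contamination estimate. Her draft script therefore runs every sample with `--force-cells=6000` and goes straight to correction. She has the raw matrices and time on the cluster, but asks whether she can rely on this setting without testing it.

No. Her number is a sensible starting cap, but each library has to show that it needs one. Surplus low-UMI calls raise the estimate in some whole-cell pupal leg libraries, making SoupX subtract too much. That is a reason to check wings, where the effect is not established. A blanket cap could also discard real cells that contain little RNA.

She should run SoupX on the default calls and on the top 5,000, 6,000 and 7,000 barcodes ranked by UMIs, then look for markers in the excluded barcodes. An estimate that stays low needs no cap. One that stays high calls for a look at real contamination or marker choice. If it falls to a plateau but the excluded barcodes have distinct markers, she should first try keeping them and estimating from confident cells.

Where it falls to a plateau and they lack such markers, she should use `--force-cells=6000`, raising it if the low peak disappears from the log UMI histogram. She can then cut at that library's trough, apply her quality filters and run the correction.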